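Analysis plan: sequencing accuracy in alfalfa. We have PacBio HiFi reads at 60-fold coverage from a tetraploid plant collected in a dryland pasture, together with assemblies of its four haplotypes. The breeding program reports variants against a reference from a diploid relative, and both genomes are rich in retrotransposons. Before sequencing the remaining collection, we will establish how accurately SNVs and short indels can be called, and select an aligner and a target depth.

The decisive step will be to test whether errors depend on where reads originate. We will simulate 10-fold and 30-fold reads from the four haplotypes, then call variants with and without a filter retaining reads that have over half their bases from one-to-one regions. Those regions, shared by all haplotypes, and the truth variants will come from minimap2 asm20 assembly alignments.

Masking alone is insufficient because reads from sequence the reference lacks can settle confidently on repeats inside scored regions. This can cost more accuracy than tetraploidy. Mismapping will be confirmed if filtering restores precision and removes its decline with depth, although recall may fall.

Calling will use GATK HaplotypeCaller at ploidy 4, discarding quality by depth below 2, or below 5 for single-base indels. We will report precision (P), recall (R) and F1 = 2PR/(P+R) by variant type, separately for detection and dosage.

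Minimap2 will be the default, since Winnowmap2, its equal in humans, is expected to score lower in divergent plants. Evidence is limited and our truth set could favor minimap2, so both will be run.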